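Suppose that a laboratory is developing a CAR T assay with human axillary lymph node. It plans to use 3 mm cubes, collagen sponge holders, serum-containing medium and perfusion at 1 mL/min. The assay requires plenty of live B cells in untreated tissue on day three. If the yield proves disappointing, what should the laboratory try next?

Begin with the physical arrangement, in which a stream passes over cells that are packed together but hardly joined. Such cells can be rinsed out of place however well they are fed, so a poor yield need not indicate poor medium.

Lymphocytes escape from sponge-mounted tonsil, probably owing to weak anchoring, and viability drops as well, so the same is likely in node. Blaming nutrition would lead to cytokine supplements, which offer no clear benefit. Stopping the pump is also unpromising, as static cultures appear to fare worse, though smaller medium volumes may contribute.

The next thing to change is the holder. Discard the sponges and embed four cubes in 300 µL of 0.5% agarose at 40 °C. Place the set gel between the adaptors and perfuse with 10 mL of medium. Expect better retention and near-fresh viability on day three, but measure the gain locally, as the evidence is limited.

There is no need to unwrap the tissue for treatment. Despite the narrow pores, enough CAR T cells arrive to deplete B cells measurably, although they remain sparse. Add them to the medium at 24 hours, one per tissue B cell, and harvest two days later.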